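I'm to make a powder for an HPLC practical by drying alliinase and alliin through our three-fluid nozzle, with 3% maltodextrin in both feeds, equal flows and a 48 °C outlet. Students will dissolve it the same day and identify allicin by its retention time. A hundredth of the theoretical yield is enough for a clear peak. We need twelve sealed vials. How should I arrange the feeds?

Two things that react in water will share a droplet, and an unstable product made before that droplet dries may be gone before anyone wants it. My instinct is to shelter the enzyme in the inner channel. With this pair, that costs over a fifth of the yield, probably because alliin diffuses into the core while the enzyme there is still wet and working. If yield mattered, I would feed alliin inside and enzyme outside.

But the students only need to find a peak. Early reaction will shrink it without moving it, and even losing half would leave far more than they need. The loss can't change their identification.

I'll go ahead with enzyme inside and alliin outside, make one batch, and fill the twelve vials.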